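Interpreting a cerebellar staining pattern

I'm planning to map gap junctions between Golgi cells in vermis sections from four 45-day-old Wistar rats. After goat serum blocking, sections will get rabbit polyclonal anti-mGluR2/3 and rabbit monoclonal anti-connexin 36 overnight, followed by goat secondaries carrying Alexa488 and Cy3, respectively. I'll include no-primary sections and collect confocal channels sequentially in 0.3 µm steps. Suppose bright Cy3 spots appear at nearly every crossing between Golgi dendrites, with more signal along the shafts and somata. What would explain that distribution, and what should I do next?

Spots at dendritic crossings suggest connexin 36 gap junctions. Off-target binding by the connexin antibody could add puncta, but there is a more direct problem: both primaries are rabbit, so each secondary will bind both. Cy3 will therefore label mGluR2/3 along shafts and somata, and crossings will look brighter because two labelled dendrites overlap. Sequential scanning cannot separate these signals, and no-primary sections will still look clean.

The pattern is best explained by this cross-labelling and cannot be used to map junctions. Confirm it by omitting only anti-connexin 36, which should leave the Cy3 outline intact. Then restain using mouse anti-connexin 36 and species-specific secondaries, with the anti-mouse adsorbed against rat and rabbit IgG.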